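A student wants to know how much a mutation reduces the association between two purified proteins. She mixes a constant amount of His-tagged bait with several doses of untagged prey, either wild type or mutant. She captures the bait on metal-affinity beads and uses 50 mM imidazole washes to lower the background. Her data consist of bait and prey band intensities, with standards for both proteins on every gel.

The 50 mM imidazole wash is the detail to notice, because it can remove bait, and bound prey sometimes lessens that loss.

**1. Why might prey divided by recovered bait give the wrong impression?**

If wild type keeps more bait on the beads, its signal is divided by a bigger number. The mutant's relative score is multiplied by bait recovered with wild type over bait recovered with mutant. A threefold difference in bait would make a sixfold difference in prey look merely twofold.

**2. What should she calculate?**

With beads, washes and loading unchanged, she should also run every prey dose without bait. After converting bands to pmol, she subtracts those blanks and divides net mutant by net wild type at each dose. Any per-bait figure should use the input amount. This comparison does not give an affinity, and a second capture format should confirm it.

**3. When could recovered bait serve as the denominator?**

It could if independent replicates show only random departures from a bait-only control. How often prey affects retention is unknown, so she should run that control and plot bait recovery beside her binding results.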